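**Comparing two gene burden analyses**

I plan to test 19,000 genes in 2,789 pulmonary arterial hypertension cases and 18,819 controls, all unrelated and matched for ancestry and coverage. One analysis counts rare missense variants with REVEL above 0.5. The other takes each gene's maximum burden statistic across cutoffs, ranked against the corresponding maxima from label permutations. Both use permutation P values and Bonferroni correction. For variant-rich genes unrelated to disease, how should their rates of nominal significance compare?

An excess of false positives could arise if the best cutoff were chosen for each gene and then tested as though it had been fixed beforehand. Here, however, every permutation repeats the search and contributes its own maximum. For a gene unrelated to disease, the observed maximum is simply another draw from that distribution. The selection advantage is therefore fully accounted for, however many correlated cutoffs are tried, although effect sizes at the winning cutoff will still be exaggerated.

What permutation cannot detect is a failure of the labels to be exchangeable. Residual ancestry or sequencing differences could give cases more rare variants, and shuffling would erase that structure from the reference distribution. Matching unrelated participants for ancestry and coverage addresses the main sources, and any remainder would affect both analyses. Nothing described suggests enough to separate their rates appreciably. The unequal group sizes are preserved in each permutation and cause no inflation.

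Sparse counts can make permutation tests conservative through ties, particularly at a single fixed cutoff. In variant-rich genes, that effect should be small.

Both analyses should therefore give nominal significance at about the same rate, close to 5% at P below 0.05, or slightly less where ties remain. They will not always flag the same genes, but the maximizing analysis should show no systematic excess. Bonferroni correction across 19,000 genes gives a threshold of about 2.6 × 10⁻⁶ for each analysis, so the leading genes will need millions of permutations.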